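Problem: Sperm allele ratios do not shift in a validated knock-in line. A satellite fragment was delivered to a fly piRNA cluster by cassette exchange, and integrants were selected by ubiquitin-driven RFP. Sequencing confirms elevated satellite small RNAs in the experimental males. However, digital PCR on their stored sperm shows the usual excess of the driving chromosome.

Remove the RFP cassette and repeat the assay before accepting this null. A strong promoter inside a cluster may yield small RNAs that are sequenced but inactive. Support for this is limited, so compare parental, marked and unmarked alleles in a matched background. Use Cre if loxP sites flank the marker, then cross Cre out; otherwise, delete the marker by editing. Verify marker loss and insert retention by PCR. Corroborate by boosting the native satellite's RNAs, accepting Kipferl loss only once replicated sequencing shows those small RNAs rising in your assayed genotype's testes.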